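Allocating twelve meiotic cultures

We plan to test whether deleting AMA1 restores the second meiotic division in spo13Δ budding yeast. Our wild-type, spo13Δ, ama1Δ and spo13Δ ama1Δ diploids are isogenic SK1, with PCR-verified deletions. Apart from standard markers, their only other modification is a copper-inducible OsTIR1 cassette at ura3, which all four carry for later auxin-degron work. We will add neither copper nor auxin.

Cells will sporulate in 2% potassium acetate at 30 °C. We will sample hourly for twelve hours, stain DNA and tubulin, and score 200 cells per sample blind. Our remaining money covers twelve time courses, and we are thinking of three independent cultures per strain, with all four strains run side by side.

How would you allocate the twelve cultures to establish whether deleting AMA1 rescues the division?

The comparison that answers your question is spo13Δ against spo13Δ ama1Δ, but both other strains earn their places. Wild type shows that each run supported two divisions and when they occurred, while ama1Δ shows what that deletion does to nuclei and spindles by itself. Moving their cultures to the main pair would buy a little precision at the cost of making the double mutant harder to interpret.

Loss of Ama1 prevents normal spore formation, so counting spores could hide a rescue. Your DNA and tubulin staining avoids that problem. It also helps distinguish a real second division, with two spindles followed by four DNA masses, from nuclear fragmentation. Hourly samples will miss the second spindle in many individual cells, but with 200 cells per sample and the usual spread in timing, a substantial rescue should be visible.

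Twelve hours should be enough. SK1 normally completes both divisions by about eight hours, leaving room for a delay of several hours in the mutants. Much later samples would probably add little, since spindles disappear and unpackaged nuclei become harder to score. The OsTIR1 cassette is no reason to spend cultures either. All four strains share it, and even if the promoter leaks, there is no degron-tagged target for it to act on.

The culture is your replicate, so three per strain could miss a slight effect. However, spo13Δ cells should seldom complete two divisions, and I am fairly confident that a convincing restoration would stand well clear of that background. Go ahead as planned, with three independent cultures per strain and all four strains side by side in each run.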